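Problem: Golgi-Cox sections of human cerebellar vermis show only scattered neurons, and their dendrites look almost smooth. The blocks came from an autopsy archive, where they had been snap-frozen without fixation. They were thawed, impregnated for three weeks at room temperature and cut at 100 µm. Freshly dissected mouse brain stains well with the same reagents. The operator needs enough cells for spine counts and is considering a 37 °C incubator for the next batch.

Likely cause: The tissue has autolysed. Sparse labelling looks like poor penetration, but heating accelerates the self-digestion of thawed brain and can remove nearly all visible spines.

Remedy: Start again with new blocks and impregnate near 0 °C, which can reveal three to four times as many neurons.

1. Pre-chill the stain, containing 1% each of mercuric chloride, potassium dichromate and potassium chromate.
2. Cut the tissue to 3 mm as soon as it softens enough, and submerge it immediately.
3. Stand the closed jar in ice water, away from light, and keep adding ice. A 4 °C refrigerator is the fallback.
4. Replace the stain with a cold batch on days 1, 8, 15, 22 and 28.
5. Stop on day 30, and cryoprotect for three days in 30% sucrose.

Verification: Assess spines and branching in a spare block, because soma numbers plateau before filling is complete. The size of the gain rests on few samples, so compare it with your earlier sections from the same donor, region and depth. Distal tips may remain unfilled.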